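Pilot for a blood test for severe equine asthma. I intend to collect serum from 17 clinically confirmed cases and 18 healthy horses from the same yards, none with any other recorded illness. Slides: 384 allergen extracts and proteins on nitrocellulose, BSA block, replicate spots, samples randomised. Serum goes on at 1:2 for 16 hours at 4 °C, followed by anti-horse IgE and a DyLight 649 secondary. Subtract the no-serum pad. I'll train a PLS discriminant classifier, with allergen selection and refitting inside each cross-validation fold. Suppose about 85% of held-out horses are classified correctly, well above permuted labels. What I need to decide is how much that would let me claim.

I could claim that serum IgE profiles distinguish severe asthma cases from healthy yard-mates in this pilot, well enough to justify independent validation. About 30 of 35 correct gives a rough 95% interval of 70–95%. Selection and refitting within folds keep the estimate honest, and the permutation result makes chance unlikely.

Could other allergies or different exposure be driving the signal? They would need to track case status, but both groups share yards and neither has other recorded illness. Stray sensitisations would mostly add noise and lower accuracy, so the result stands. The claim covers confirmed cases versus healthy horses. Diagnostic use comes after testing a fixed classifier on new yards, including horses with other respiratory conditions.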